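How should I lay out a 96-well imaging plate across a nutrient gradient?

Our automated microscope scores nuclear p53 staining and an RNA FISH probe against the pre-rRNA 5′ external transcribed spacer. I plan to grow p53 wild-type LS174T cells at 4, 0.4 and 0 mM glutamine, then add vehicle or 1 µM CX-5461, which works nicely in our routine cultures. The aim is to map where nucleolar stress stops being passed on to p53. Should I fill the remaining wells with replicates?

Spend some of them on a drug gradient at every glutamine level. With only 1 µM, your map may show where the drug stops depleting pre-rRNA, which says little about transmission to p53. In glutamine-free cells that dose can leave both signals at baseline, although uL5 and uL18 are still translated. Around 10 µM can recover both. Even 0.4 mM glutamine can suppress the p53 response, and switching from blots to a microscope changes none of this.

1. Cross your three media with vehicle, 1, 2, 5 and 10 µM, keeping solvent constant. Allow about 16 hours in the media and 8 hours in drug.

2. Reserve MDM2 inhibitor wells in each medium. Their nuclei should turn p53-positive regardless of glutamine.

3. Measure integrated FISH and p53 intensity per nucleus, summarise by well, and scale to vehicle wells at the same glutamine level.

4. For each medium, pick the smallest dose that dims FISH and brightens p53. Score wells with neither change as probably underdosed. Only wells that lose FISH signal without gaining p53 are candidates for the interruption you want to map.

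5. On a companion plate, pulse with 5-ethynyl uridine to check transcription, since FISH brightness reflects RNA lifetime as well as production. You can estimate turnover by fixing wells at intervals during an hour in 20 µM actinomycin D. Regress the natural log of background-corrected signal on time. For slope −k, the half-life equals ln(2)/k.

6. At the chosen doses, add γH2AX staining and uL5/uL18 knockdown, and run a separate BMH-21 dilution series. These help distinguish nucleolar signalling from the action of CX-5461 on topoisomerase II.

Keep the intermediate doses if you can. Support for high-dose rescue is limited to colorectal cultures, and the exact shift in potency has not been established.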